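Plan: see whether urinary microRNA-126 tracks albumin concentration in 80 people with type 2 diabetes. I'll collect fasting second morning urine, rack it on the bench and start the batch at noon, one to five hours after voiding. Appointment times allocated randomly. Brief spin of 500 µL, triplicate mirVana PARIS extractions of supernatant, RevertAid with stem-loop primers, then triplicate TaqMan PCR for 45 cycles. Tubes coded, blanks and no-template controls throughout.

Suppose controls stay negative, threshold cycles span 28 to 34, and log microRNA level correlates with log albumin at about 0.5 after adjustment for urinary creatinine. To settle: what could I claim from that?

I picture a molecule of microRNA-126 entering urine, which is rich in ribonucleases. If it is naked, it probably disappears quickly, during its wait in the bladder at 37 °C. What reaches the cup is therefore mostly sheltered inside vesicles or bound to proteins such as Argonaute. It then spends one to five hours in the same fluid at a lower temperature, with no freezing or detergent to break that shelter. The brief spin removes cells while leaving small vesicles suspended, and the lysis solution disables the nucleases as it releases the RNA.

Could slow loss on the bench still matter? My six-cycle range represents roughly 64-fold variation, and I would expect the wait to cost a fraction of a cycle. Even a full cycle between the earliest and latest samples would add little to that spread. Because appointments are random and albumin is stable over these hours, decay would slightly weaken the correlation and has no plausible route to creating it. I can check by plotting the residuals against delay.

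I also wonder whether both molecules simply experience the same dilution. Concentrated urine would raise them together, but fasting second morning collection narrows that variation, and including log creatinine as a covariate should remove most of the rest. Albumin can differ by orders of magnitude in diabetes, so leftover dilution is unlikely to explain a correlation this large.

I could therefore claim that microRNA-126 in urine supernatant is moderately and positively associated with albumin in these people with type 2 diabetes, after allowing for urine concentration. With 80 participants, a correlation of 0.5 has a rough 95% interval of 0.3 to 0.65 and represents about a quarter of the adjusted variance. It would not tell me whether the microRNA comes from kidney or plasma, causes damage or predicts progression.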